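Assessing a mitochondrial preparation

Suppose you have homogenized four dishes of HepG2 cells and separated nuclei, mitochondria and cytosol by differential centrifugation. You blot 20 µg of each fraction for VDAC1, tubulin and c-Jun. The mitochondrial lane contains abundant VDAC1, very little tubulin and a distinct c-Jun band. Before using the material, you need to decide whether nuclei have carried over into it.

The customary response is to call the c-Jun band contamination and centrifuge again. However, c-Jun and its relative Jun-D also reside in mitochondria in some human cells, including HepG2. Even clean preparations can show them, so further spins waste material while the band persists. Judge carryover with the structural chromatin protein histone H3, loading equal protein from each fraction. Provided the nuclear lane gives a strong signal, accept this preparation if mitochondrial H3 is absent or barely visible on a long exposure. Repeat the low-speed spin only if H3 is clearly present.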